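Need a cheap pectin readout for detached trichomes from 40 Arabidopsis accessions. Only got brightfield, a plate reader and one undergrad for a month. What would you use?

I'd use ruthenium red, with standardised brightfield images as the screen and a uronic acid plate assay to confirm the extremes. Imaging needs little material, which matters with sparsely hairy accessions. Toluidine blue is harder to rank with, since a short stain depends on how roughly the trichomes were released, and gently stirred ones need about an hour.

Grow three replicate pots per accession, randomised, with Col-0 in every batch. Release trichomes by vortexing leaves with small glass beads in PBS with 50 mM EGTA, pick out the leaf pieces, collect on a 100 µm strainer and rinse well in water. Keep bead load and timing fixed, because EGTA can extract pectin and harder agitation breaks more cells.

Stain in fresh 0.02% aqueous ruthenium red for about 15 minutes, rinse twice and photograph at 10x with fixed lamp, exposure and white balance. In Fiji, measure green-channel optical density against the background for 20 to 30 intact trichomes per prep, recording stalk width too, since thicker cells look darker. Use the prep mean as the replicate.

Ruthenium red mainly reports accessible, unesterified pectin. For total content, take the top and bottom four accessions and assay about 1 mg of ethanol-washed, dried trichomes with the sulfuric acid and m-hydroxydiphenyl method, reading at 525 nm against galacturonic acid standards. Subtract a blank without the colour reagent, and supervise the hot acid step.

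If image analysis becomes the bottleneck and yields are good, incubate known numbers of trichomes in dilute ruthenium red and read the loss of dye from the supernatant at 535 nm, with dye-only controls. This is quicker to read but sensitive to leaf debris.

Spend week one on Col-0 and a few contrasting accessions, checking repeatability and that pectinase reduces the signal. That leaves two weeks for the 120 preps and one for confirmation. Sow in staggered batches four to five weeks before the student starts, with extra pots for the chemistry, and check for glabrous accessions first.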